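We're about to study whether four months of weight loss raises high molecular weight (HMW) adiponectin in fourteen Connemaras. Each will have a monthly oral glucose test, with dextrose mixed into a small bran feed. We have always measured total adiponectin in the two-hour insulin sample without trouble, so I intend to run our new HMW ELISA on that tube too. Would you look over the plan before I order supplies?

Your switch from total to HMW adiponectin changes which tube you need. The total appears stable through the test, whereas the HMW fraction typically gains around 20–50% by two hours. That gain varies between ponies and could obscure or imitate a response to weight loss.

Order supplies for two draws. Each month, remove hay and concentrates at least three hours beforehand, and collect blood for adiponectin, baseline insulin and glucose immediately before offering the bran. Keep the second draw for insulin and glucose, and never substitute it for a missing resting sample.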